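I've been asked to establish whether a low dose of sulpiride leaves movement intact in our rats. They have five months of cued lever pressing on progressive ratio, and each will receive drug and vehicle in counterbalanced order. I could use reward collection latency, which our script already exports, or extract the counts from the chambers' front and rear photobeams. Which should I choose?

Drift over repeated sessions is the obvious worry, but counterbalancing spreads that across both treatments.

What bothers me more is letting a drilled action speak for all movement. Responses repeated for months to the same signal can hold up under mild dopamine blockade while self-initiated activity drops, probably because practice makes them resistant. Our rats' trip to the magazine is just such a response. Its latency could look normal, and I would certify a dose that actually reduces movement. This happens in mice on touchscreens. For rats on levers it is only a suspicion, particularly as lever responding often shows greater suppression.

I'll take the beams, because spontaneous activity can fall with breakpoint and latency both unchanged. I'll divide counts by each session's duration, since rats that quit early have less time to accumulate them, and compare front and rear separately against vehicle. Setting those rates beside the task measures should show whether the same split occurs here. A decline only near the lever would suggest less engagement. If both ends fall, I'll report suspected motor suppression, however promptly the rats collect their food.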